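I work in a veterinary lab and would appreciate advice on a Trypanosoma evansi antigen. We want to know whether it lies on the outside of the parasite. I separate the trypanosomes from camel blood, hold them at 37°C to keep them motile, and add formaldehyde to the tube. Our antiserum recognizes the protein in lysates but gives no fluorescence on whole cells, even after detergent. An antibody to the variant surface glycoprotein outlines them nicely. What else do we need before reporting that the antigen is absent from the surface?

You need a sample that was cooled, washed and then fixed on ice. In the closely related T. brucei, warm formaldehyde can make proteins under the coat undetectable, apparently by bonding coat molecules together above them. Detergent does not undo this, and the coat itself still stains. Your parasite has the same kind of coat, although you will have to test whether the effect carries over.

Divide the next preparation and fix half as before. To the rest, add five volumes of ice-cold PBS containing 10 mM glucose and 40 mM sucrose, pH 7.5. Collect at 4°C, wash, and take up in cold buffer. Match that volume with ice-cold 6% paraformaldehyde and keep at 0°C for 10 minutes. Wash and block both halves, stain each with and without 0.1% Triton, and image identically.

Signal that requires cold fixation but no detergent points to an external, coat-shielded epitope. Signal that requires detergent points to an internal one. If everything stays dark, the location remains unresolved. Confirm any surface assignment with a label that cannot enter cells.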